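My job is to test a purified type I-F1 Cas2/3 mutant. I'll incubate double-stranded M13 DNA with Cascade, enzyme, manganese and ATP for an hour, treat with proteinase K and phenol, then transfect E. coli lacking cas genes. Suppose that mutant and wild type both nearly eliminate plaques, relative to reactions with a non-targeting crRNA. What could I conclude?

I'd be judging one altered component by a distant outcome, which is risky if a second process gives the same outcome. Protein yield, for instance, overstates phosphoserine insertion when bacteria can finish the chain with an ordinary amino acid. And in cells, Cascade alone can suppress M13, making dead Cas2/3 look active unless one switches to plasmid transformation with a Cascade-only baseline.

But Cascade has to be present to obstruct the phage. Mine is digested and extracted before transfection, and the recipients make none. Only DNA goes forward, so the lost infectivity would reflect damage done in the tube, and Cascade itself doesn't cut DNA.

I could conclude that the mutant retains target-directed nuclease activity under these conditions, though one endpoint won't establish equal rates. I'll run it as planned.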